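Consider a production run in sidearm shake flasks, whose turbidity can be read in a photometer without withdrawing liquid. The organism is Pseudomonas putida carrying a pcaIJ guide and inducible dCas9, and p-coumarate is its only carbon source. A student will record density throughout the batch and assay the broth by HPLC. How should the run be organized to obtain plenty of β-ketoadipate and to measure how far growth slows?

Let growth begin before switching on repression. It is convenient to add everything at setup and leave a sidearm flask closed, but IPTG supplied at inoculation gives more cells and less β-ketoadipate. Induction in early exponential phase raises the yield and brings growth to a lower minimum rate.

1. Use the strong 1K promoter for dCas9. The tighter 8K promoter produces no pcaIJ growth defect with 1% (w/v) arabinose.
2. Calibrate the sidearm readings against ordinary OD600 measurements.
3. Start replicate flasks near OD600 0.10 in 40 mM p-coumarate without inducer. Include a non-targeting strain and flasks that will remain uninduced.
4. When the density reaches about 0.12, add IPTG to 0.25 mM. This takes roughly 14 hours, but the curve should determine the moment.
5. Allow a little over three doublings before assessing the slowdown. Fit ln(OD) against time in short, overlapping windows, and compare the slopes with those of controls at similar density. An endpoint alone can miss a slowdown if cultures catch up.
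6. Confirm that p-coumarate has been consumed, then divide product formed by substrate used.

Why the delay helps is unsettled. Induction during lag may enrich weakly repressed cells that multiply quickly and produce little, but this explanation is untested. The lower minimum rate could also come from dwindling substrate, low oxygen or accumulated acid at the time it is measured. It therefore cannot be taken as proof of tighter repression.

The gain in yield stands under either explanation, so the uncertainty leaves the procedure unchanged. Another gene, another species or a fed-batch process would need its own comparison of the two timings. For this batch, start without IPTG and add it at the first sustained rise in turbidity.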